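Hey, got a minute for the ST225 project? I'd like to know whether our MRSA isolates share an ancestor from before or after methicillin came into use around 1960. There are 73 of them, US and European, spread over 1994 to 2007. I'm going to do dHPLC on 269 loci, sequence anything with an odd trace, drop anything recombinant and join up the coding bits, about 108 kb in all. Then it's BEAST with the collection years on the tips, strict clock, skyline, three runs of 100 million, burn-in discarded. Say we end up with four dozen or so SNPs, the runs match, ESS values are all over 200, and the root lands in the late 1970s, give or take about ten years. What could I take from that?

Matching runs and good ESS values tell you the chains sampled properly, so the remaining question is whether 13 years of collecting can calibrate a clock with so few SNPs. At the usual S. aureus rate of roughly 1–3 substitutions per million sites per year, 108 kb gains about one change every three to nine years per lineage. That gives a few changes across your sampling window, and four dozen SNPs overall is plausible for a young clone. It's modest information, which fits your wide interval.

To push the root back from the late 1970s to before 1960, the clock would have to run at little more than half your estimated rate. Report that rate alongside the date, with a shuffled-date comparison as the usual support for tip dating.

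You could conclude that these isolates most likely share an ancestor from after methicillin's introduction, roughly between the late 1960s and late 1980s. That dates the common ancestor of your sampled ST225 isolates, whose resistance could have been acquired earlier.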